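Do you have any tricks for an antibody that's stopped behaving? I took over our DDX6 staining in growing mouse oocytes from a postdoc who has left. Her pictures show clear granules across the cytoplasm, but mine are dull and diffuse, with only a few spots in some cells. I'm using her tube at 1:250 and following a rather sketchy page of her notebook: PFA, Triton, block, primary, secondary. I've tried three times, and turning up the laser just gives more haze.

I'd suspect the oocytes' handling and fixation before the antibody. DDX6 granules are dynamic and can disperse during a long collection or poor fixation, leaving just the haze you describe, and those details rarely reach a notebook.

Collect in medium at 37 °C and fix small batches within about 10 to 15 minutes of release, avoiding long enzyme treatments or waits in PBS. Start with fresh, methanol-free 4% PFA for 20 to 30 minutes at room temperature, then 0.2% Triton for 15 minutes and 3% BSA for an hour. Use the primary at 1:250 overnight at 4 °C and fresh secondary at 1:500 for an hour, with three 15 minute washes after each.

The next possibility is stage. P-body-like granules are prominent in small oocytes and disperse or reorganise with growth, so your few spotty cells may simply be the youngest. Compare diameters with her pictures and match her mouse age. While you have her raw files, copy the objective, pinhole and pixel size, and check whether she showed projections, which contain many more granules than single planes. Extra laser won't improve the contrast.

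Third, her tube may have deteriorated with age or repeated thawing. Spin it, try 1:100 alongside 1:250, and borrow a fresh aliquot if you can.

One run should separate these. Fix half your oocytes immediately and half after your usual handling, keep a few without primary, and stain a coverslip of HeLa or 3T3 cells alongside, as they normally have clear DDX6 foci. Granules only in the quickly fixed oocytes implicate handling. Crisp cultured cells with uniformly dull oocytes suggest stage or access, so try smaller oocytes and 0.5% Triton. If everything is dull, replace the primary, and if the haze appears without it, change the secondary or block.

Do send her a message too, asking how she isolated the oocytes, how quickly she fixed them and whether anything else went into the PFA.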